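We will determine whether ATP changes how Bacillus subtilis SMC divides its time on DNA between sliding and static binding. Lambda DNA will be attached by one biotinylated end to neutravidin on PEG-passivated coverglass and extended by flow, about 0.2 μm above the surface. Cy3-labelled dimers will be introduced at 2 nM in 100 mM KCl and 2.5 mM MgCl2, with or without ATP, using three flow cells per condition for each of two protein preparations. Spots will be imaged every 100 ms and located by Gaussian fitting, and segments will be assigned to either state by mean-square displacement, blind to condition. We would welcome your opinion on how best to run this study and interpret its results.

The natural reading is that a change in the fraction of time spent static reflects ATP altering how SMC holds DNA. At 2 nM, spots should be individually resolvable, and blind assignment across two preparations makes the comparison fair. Use the same window length and threshold throughout, compare spots at similar positions along the DNA, and treat flow cells as the replicates. Report time in each state and switching rates, allowing for bleaching.

That reading would fail if many static spots were stuck to the glass, directly or through pinned DNA. However, PEG strongly suppresses adsorption, the DNA is held well clear of the surface relative to the protein's size, and both conditions share the same coating. Stuck spots are also recognisable in the planned movies, because a protein on tethered DNA jiggles across the flow even when it is not sliding, whereas one on glass shows only localisation noise.

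Occasional stuck spots can be dropped during tracking, and a reproducible shift can be read as ATP changing the balance between sliding and static binding.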